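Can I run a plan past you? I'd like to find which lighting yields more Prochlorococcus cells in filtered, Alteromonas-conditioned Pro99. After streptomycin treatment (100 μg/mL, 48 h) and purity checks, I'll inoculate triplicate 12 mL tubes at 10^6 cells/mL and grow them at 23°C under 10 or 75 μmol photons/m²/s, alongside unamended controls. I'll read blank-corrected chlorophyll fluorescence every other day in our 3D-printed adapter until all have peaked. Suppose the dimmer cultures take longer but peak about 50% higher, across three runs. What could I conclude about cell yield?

Fluorescence works as a stand-in for cell number when following one strain in balanced growth under constant light. It relies on each cell carrying about the same amount of pigment and re-emitting about the same fraction of absorbed light. Prochlorococcus grown at 10 and 75 μmol photons/m²/s does not meet that condition. Cells in dim light build up their divinyl chlorophyll antenna, while cells in brighter light carry less pigment and may quench more of its fluorescence.

A 1.5-fold difference in fluorescence per cell would explain the entire result. Across this 7.5-fold range of light, a rough expectation is twofold or more, depending on the strain. If the dim cells were twice as fluorescent, their 50% higher peak would represent 25% fewer cells. Blank correction cannot remove this effect, the unamended controls will acclimate too, and it will recur in every run.

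Self-shading and adapter optics matter less. With matched tubes, the geometry is common to both treatments, and reabsorption would mainly compress the higher readings. It is unlikely to create the dim cultures' advantage, and diluting a dense culture would reveal any nonlinearity.

The supported conclusion is therefore only that dim cultures reach a higher bulk fluorescence, later. Their cell yield could well be equal or lower, since extra pigment is the likeliest explanation. To find which lighting yields more cells, count samples by flow cytometry at several points around and after each fluorescence peak, because cell number may peak on a different day. A DNA stain will help ensure that the weakly fluorescent high-light cells are not missed.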